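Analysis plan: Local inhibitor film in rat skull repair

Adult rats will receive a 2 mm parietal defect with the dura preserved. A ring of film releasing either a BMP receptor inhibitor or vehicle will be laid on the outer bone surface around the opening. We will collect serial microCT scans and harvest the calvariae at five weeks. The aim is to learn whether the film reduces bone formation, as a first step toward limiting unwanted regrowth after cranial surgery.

The primary outcome will be new bone area at the sites the inhibitor reaches. In small mouse parietal defects, roughly 60% of new bone forms on the dural side, which an external film may barely expose. Total volume could therefore conceal strong local inhibition, because overall loss is the sum of each site's share times its fractional loss. Old bone would weaken the contrast further.

Mouse proportions may not hold in rats. A pilot will establish the shares in vehicle animals and map drug action by phospho-SMAD1/5 staining. Affected sites will be declared primary before unblinding, and any spared site will provide an internal comparison.

We will prepare decalcified, H&E-stained sagittal sections through the defect center. The field will include 0.5 mm of flanking bone, extended for all animals if the pilot requires it. Using cement lines, staining and collagen alignment, a reader will separately trace growth above the outer cortex, past the cut edge and below the inner cortex.

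Per-rat means will be compared between treatments within each site. Total new bone and microCT will be secondary, although microCT may suffice if inhibition proves widespread.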